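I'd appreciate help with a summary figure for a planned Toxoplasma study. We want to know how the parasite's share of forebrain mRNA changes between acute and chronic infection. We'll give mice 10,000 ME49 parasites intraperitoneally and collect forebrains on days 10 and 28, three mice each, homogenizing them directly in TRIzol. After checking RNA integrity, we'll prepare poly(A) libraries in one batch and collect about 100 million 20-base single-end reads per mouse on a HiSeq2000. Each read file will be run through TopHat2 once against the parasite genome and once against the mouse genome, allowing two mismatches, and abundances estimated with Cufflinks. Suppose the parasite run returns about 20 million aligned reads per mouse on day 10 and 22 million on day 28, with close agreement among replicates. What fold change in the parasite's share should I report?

Taken at face value, those counts give parasite shares of 20% and 22%, a 1.1-fold rise. But a fifth of forebrain mRNA would be an extraordinary parasite load, so we need to ask how many mouse reads could align to the parasite genome by chance.

There are about 1.1 trillion possible 20-base sequences. Allowing two mismatches lets each read match 1,771 of them, and the roughly 65-megabase Toxoplasma genome offers about 130 million positions across both strands. Multiplying these and dividing by the number of possible sequences gives about 0.2 chance matches per read. As a rough estimate, then, 19% of unrelated reads would find a match. The exact rate depends on sequence composition and aligner settings, but this is essentially the whole signal you describe.

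Because the two alignments run independently, a read that matches mouse perfectly still counts as parasite if it matches there with two mismatches. Cufflinks cannot repair that, and close replicate agreement is just what a steady host background would produce. Nor does the background cancel in the ratio, since it pulls the result towards one. A real tenfold fall from 1% to 0.1% could be buried, and inflammation-driven changes in mouse transcripts could account for the extra two million reads.

You shouldn't report a fold change from these counts, because they would be mostly misaligned mouse reads and would not establish even the direction of change. Since the study is still planned, switch to reads of at least 75 to 100 bases, ideally paired, and align them to a combined mouse and parasite reference, keeping only unambiguous assignments. Include uninfected forebrains to measure the remaining background. Then calculate parasite reads as a fraction of all assigned reads for each mouse, and compare those fractions between days.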